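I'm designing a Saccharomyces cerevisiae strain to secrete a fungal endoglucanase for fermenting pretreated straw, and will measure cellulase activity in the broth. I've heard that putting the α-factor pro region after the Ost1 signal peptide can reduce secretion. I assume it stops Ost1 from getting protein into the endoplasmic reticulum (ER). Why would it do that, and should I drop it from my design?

Blocked entry does not explain it. The reduction occurs with monomeric superfolder GFP, which enters the ER behind Ost1 whether or not the pro region is present. Ost1 is thought to manage this by threading the chain in before it can fold. Later, Vps10 diverts some GFP to the vacuole, taking a bigger share from the construct with the pro region. That loss is established, though I cannot tell you why it is bigger.

Your enzyme could behave otherwise, particularly under industrial conditions, and findings already vary from group to group. Build it with Ost1 alone, Ost1 plus pro, and the full α-factor leader. Grow a few clones of each, at matched copy number, under conditions resembling your straw fermentation. Alongside the activity assay, immunoblot broth and cells to reveal retained or incompletely cleaved enzyme.

If secretion remains weak and imaging places the enzyme in vacuoles, test whether removing Vps10 domain 1 helps. Take forward the leader that puts the most active, correctly processed endoglucanase into the broth.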